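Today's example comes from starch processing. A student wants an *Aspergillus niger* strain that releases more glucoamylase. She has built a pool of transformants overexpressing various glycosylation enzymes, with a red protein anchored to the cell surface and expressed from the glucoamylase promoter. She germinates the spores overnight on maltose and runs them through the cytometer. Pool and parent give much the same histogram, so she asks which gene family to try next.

I would tell her to keep this pool. Think about how little a germling is exporting. Extra glycosylation capacity probably does nothing for it until the pathway gets busy, so an excellent future producer can look perfectly ordinary.

She should first measure secreted glucoamylase daily and find when it climbs steeply. That is when to harvest, with the parent treated identically. Three days of induction is a reasonable first guess.

Of course, she now has tangled hyphae, which would block the instrument. So she digests the walls in stabilized buffer, filters, and sorts protoplasts at low pressure. You might object that she has just stripped off her reporter. Yet in *Trichoderma*, enough fluorescence remains to sort on. The evidence is narrow and the explanation unproven, so she should check her own protoplasts against ones lacking the reporter.

Then she collects cells beyond the parent's range, one per well, in medium with 1 M sorbitol, allowing for about two-thirds to die. Finally, she assays their culture broth, because a glowing protoplast could simply be holding protein inside.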